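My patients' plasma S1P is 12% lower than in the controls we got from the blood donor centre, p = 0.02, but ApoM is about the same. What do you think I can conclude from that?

You can conclude that the two sets of samples differ in S1P, but not yet that the disease is responsible. My first suspicion would be collection and processing, since your controls came through a different route. Red cells and platelets release S1P after the draw, so a longer wait or a spin that leaves more platelets at the donor centre could easily produce 12%. The p value does not address that bias.

Unchanged ApoM fits this explanation, because it is much less sensitive to handling. It also fits real biology, though. About a third of plasma S1P travels on albumin, and most ApoM molecules carry no S1P, so the two need not move together. You cannot infer reduced HDL loading from these totals, and the ApoM confidence interval may still allow a modest fall.

I would first ask the centre for its anticoagulant, time and temperature before spinning, spin settings and storage history, and whether the plasma came from tubes or bags. In citrate, a long, hard spin (2,000 g or more for 20 minutes) can also raise S1P slightly, possibly from compressed red cells. This may not hold in every lab, so check it with split samples if their protocol fits. Liquid citrate dilutes plasma by roughly 15% relative to EDTA, although that should shift ApoM too. Check also that both groups were mixed within the same analytical runs. On spare aliquots, free haemoglobin and platelet factor 4 will help reveal haemolysis and platelet contamination or activation.

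Next, compare haematocrit and albumin. Donors are screened for adequate haemoglobin, and red cells are a major S1P source, so mild anaemia in your patients could produce a real but nonspecific difference. Adjust for these alongside age and sex, and see whether S1P tracks severity within the patients.

The deciding experiment is to collect matched controls at your own clinic alongside new patients, using identical tubes and prompt spins, for example 2,000 g for 10 minutes followed by 10,000 g for 10 minutes on the separated plasma, with a count to confirm platelet removal. If that is impractical, split blood from six to ten volunteers between the two existing protocols to estimate the handling effect. Until then, report S1P as lower than in donor controls, with its confidence interval and the collection difference stated.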